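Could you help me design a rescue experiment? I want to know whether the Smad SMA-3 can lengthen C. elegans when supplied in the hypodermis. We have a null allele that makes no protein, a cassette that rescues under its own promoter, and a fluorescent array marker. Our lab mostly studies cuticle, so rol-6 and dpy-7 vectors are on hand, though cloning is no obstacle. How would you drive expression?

Interference from leftover mutant Smad is the usual concern, but your null removes it.

I'd think harder about when your candidate drivers are active. Anything made in bursts can run short between them, however accurately it is targeted. Both of your vectors use collagen promoters, which cycle with the molts, whereas a Smad may be needed in the intervals too. Whether timing really is the cause hasn't been tested, but these promoters can rescue a collagen mutant and still add no length to sma-3 animals. You could end up dismissing the hypodermis because of the vector you chose.

Clone your cassette behind elt-3 first, and run the native-promoter version beside it to see what is attainable. Expect only partial rescue. Findings elsewhere are mixed, and dpy-7 has worked in some hands, so include your existing vectors with the same cassette to check how they rank in your strain.

Start several lines per construct, picking fluorescent larvae so that you don't select for size. Measure carriers against non-carrier siblings 96 hours after egg laying at 20°C, and again around 120 hours, since rescued worms mature sooner.

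Should a hypodermal construct do nothing, give it one more test. Express sma-3 in the pharynx with myo-2 and marg-1, both with and without that construct in the injection mix. It may add considerable length there, so make that comparison before excluding the tissue.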